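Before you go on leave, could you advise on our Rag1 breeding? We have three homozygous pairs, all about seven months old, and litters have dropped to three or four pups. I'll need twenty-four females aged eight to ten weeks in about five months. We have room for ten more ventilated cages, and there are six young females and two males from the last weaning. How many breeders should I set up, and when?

Aim for about sixteen breeding females in eight trios, all set up together twelve to thirteen weeks before the experiment, so roughly nine weeks from now. Your mice must be born within a two-week window, eight to ten weeks before use. If three quarters deliver in that window and wean five or six pups each, you'll get about thirty to thirty-six females. Your six young females alone would give only about twelve to fifteen.

The shortage is therefore breeders. Smaller litters at seven months are normal, but keep the old pairs going for now and save every pup born in the next three weeks, as those will be just old enough. If the young mice are already six weeks old, set them up today as two trios, with the spare females rotated in once the others are pregnant. Their first litters will only just mature in time, so treat those as a bonus. Remove the males before delivery so that the mothers are free for the main mating.

Count what you have in three weeks. You will probably be several females and some males short, so ask a supplier now about the same Rag1 strain and background, to arrive two weeks before mating. If you can't buy, run the experiment as two cohorts of twelve, three to four weeks apart, with every treatment in both. Buying the missing experimental females is another fallback, provided you spread them across groups and allow a few weeks to acclimatize.

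For the main mating, house males singly beforehand, give the females soiled male bedding three days ahead to synchronize estrus, and remove males after two weeks. Eight trios fit your space if your facility permits two litters per cage. Retire the old pairs then, and free the breeding cages at weaning, when you'll need six or seven for females. Keep three young pairs back to continue the colony.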